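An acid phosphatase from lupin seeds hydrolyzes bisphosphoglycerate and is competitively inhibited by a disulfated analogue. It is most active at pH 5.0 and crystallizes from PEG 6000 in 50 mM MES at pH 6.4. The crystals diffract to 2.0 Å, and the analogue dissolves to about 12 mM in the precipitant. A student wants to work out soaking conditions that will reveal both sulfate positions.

Soak and cryoprotect at the pH where measured inhibition is strongest, provided the crystals tolerate it. The reason follows from how density arises.

Density averages over many sites, whose occupied fraction is at best f = [L]/([L] + Ki), where [L] is ligand concentration. Suppose the analogue binds only when a nearby carboxylate is protonated. That form has fraction 1/(1 + 10^(pH − pKa)), so Ki = K0 × (1 + 10^(pH − pKa)), where K0 describes binding to the protonated form. Above the pKa, the penalty approaches tenfold per unit, making a hundredfold loss over 2.5 units plausible. Competing ions and packing can weaken binding further, leaving mother-liquor soaks blank. Substrate may escape this by accepting the proton itself.

This mechanism is unproven, so measure IC50 at fixed substrate concentration [S] from pH 6.4 to 3.0. Convert with Ki = IC50/(1 + [S]/Km), using each pH's Km.

Maximize f with about 11 mM analogue in fresh precipitant, held at the chosen pH by 0.6 M buffer. Soak for 10–25 minutes, keep those conditions in the cryoprotectant and check omit maps for the entire analogue.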